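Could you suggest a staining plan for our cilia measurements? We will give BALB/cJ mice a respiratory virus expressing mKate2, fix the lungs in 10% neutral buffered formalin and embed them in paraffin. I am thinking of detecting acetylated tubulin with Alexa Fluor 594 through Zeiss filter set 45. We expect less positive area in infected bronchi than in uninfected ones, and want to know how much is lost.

Change the dye first. Your mKate2 will still fluoresce after dewaxing, and filter set 45 collects it together with Alexa Fluor 594. Infected cells without cilia could therefore register as positive, making the loss look smaller than it is.

Carry reporter-positive and reporter-negative sections with comparable injury through your entire protocol without antibodies. Photograph them at the intended exposure to check for bleed-through, and set your threshold above their background. Keep filter set 45 for viewing the reporter, and start your tubulin staining with Alexa Fluor 647.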